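Aminooxyacetate is meant to reveal how much hydrogen sulfide a bacterial enzyme makes: inhibit the enzyme and see how far the gas falls. Sometimes the gas rises. The compound probably also inhibits related enzymes that consume sulfide, while other producers carry on.

Neuroscientists likewise block N-type channels to measure their share of calcium entry, and calcium can go up. Those channels activate potassium channels that help end the voltage spike, so blocking them prolongs the spike and admits calcium elsewhere. In both cases, the measurement includes a second process that the drug has disturbed.

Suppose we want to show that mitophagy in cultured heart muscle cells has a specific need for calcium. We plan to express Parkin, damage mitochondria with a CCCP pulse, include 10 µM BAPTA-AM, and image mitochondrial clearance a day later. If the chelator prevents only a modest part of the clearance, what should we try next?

Before reaching for more, ask what else feeds this measurement and might respond to the drug. General autophagy occupies the position of the sulfide consumers and the potassium channels, with one difference. They oppose the signal, so losing them produces a conspicuous reversal. Autophagy promotes clearance, so losing it produces just the result we hoped for. A higher dose could give us a more impressive and less specific block.

In Parkin-expressing RPE1 cells, 10 µM BAPTA-AM already suppresses general autophagic flux, whereas 5 µM inhibits mitophagy without detectable suppression. For heart cells that is grounds for suspicion, so our next experiment is a flux assay. Test vehicle, 2.5, 5 and 10 µM, with and without CCCP, and measure how far two hours of 200 nM bafilomycin A1 raises LC3-II. Reject doses that blunt the rise. If only those doses inhibit clearance, chelation cannot establish a mitophagy-specific role.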